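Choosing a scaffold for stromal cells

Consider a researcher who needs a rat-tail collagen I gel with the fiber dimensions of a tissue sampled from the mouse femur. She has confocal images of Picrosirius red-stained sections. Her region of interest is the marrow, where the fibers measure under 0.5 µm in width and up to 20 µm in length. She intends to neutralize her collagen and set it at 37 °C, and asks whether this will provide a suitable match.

A hasty reading would equate the femur with bone and prescribe a bundled gel, making the fibers far too large.

Ordinary gels do fall short when the target contains long, thick bundles, as bone matrix, lung and perimysium do. Those cases call for crowding at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, about 200 mg/mL, which enlarges fibers more than gelation at 4 °C does. Increasing PEG size at that occupancy shortens and thins the fibers, possibly through greater viscosity, and uncrowded collagen is finest of all.

Here, however, the target is marrow, whose small fibers already resemble uncrowded collagen. The researcher should proceed as intended. She neutralizes the collagen to pH 7.5, dilutes it with PBS to about 1.1 mg/mL, casts it and allows one hour at 37 °C. She then images it by confocal reflectance and applies the same ridge-detection analysis to gel and tissue. Widths this small approach the optical resolution limit, so she compares lengths too. Agreement establishes similar fiber size, while density and alignment need separate assessment.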